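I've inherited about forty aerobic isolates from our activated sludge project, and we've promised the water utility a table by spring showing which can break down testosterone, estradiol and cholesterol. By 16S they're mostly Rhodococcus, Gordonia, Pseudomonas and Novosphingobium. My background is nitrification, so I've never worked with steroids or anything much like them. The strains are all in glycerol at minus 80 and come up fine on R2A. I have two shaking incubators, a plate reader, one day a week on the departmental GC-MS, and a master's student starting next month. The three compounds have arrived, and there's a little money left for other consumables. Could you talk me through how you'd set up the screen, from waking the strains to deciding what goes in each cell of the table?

I'd score steroid disappearance by GC-MS, because insoluble steroids make plate-reader growth unreliable. First have the student demonstrate at least 80% extraction recovery from each spiked medium, weighing the hormones with gloves in an enclosure.

Streak on R2A, grow single colonies in R2A broth, wash, and inoculate at OD600 0.05. Use glass tubes with PTFE-lined caps, since plastic absorbs steroids. Add each steroid separately from ethanol stock, evaporate completely, then add 2 mL mineral medium with vitamins and 50 mg/L yeast extract, giving 100 mg/L steroid. Shake loosely capped at 28 °C for fourteen days.

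Run ten strains per batch in duplicate, with uninoculated, autoclaved-cell and, if available, known-degrader controls. Allow two GC days per batch, plus retests. Add cholestane as internal standard and extract each whole tube twice with ethyl acetate, because subsampling misses crystals. Dry thoroughly and derivatize with BSTFA containing 1% TMCS plus pyridine at 60 °C for 30 minutes.

Retest negatives with 1% methyl-beta-cyclodextrin and separately with 0.05% tyloxapol, checking tolerance and matching the controls. Some actinobacteria need a particular solubilizer for cholesterol or testosterone, which neither solubility nor growth on another steroid predicts. Start with Rhodococcus and Gordonia, as the benefit is uncertain for the others and for estradiol. Retry remaining negatives in dilute R2A, with and without each solubilizer, to catch cometabolism.

Enter the best condition and its percent loss relative to killed controls, calling over 80% "removed", 30 to 80% "partial" and under 30% "no clear removal under the conditions tested". Repeat positives and borderline cases in triplicate. Mark "transformed" wherever products persist, especially estrone from estradiol, which is still estrogenic. Tell the utility that this shows capability at concentrations far above those in wastewater.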